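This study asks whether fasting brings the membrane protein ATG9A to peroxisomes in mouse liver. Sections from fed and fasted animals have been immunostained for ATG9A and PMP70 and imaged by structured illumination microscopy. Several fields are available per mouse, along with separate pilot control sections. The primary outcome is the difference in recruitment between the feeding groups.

An analysis of shared pixels alone could return a false negative. ATG9A travels on vesicles, and fine resolution can separate these from neighboring peroxisomes. Normalizing to an annulus could even convert a gain into a loss.

We will therefore first examine intensity profiles across peroxisomes in both groups. Overlap will be retained if peaks coincide. If either group shows offsets, proximity will be the endpoint for both.

After median and top-hat filtering, channels will be thresholded. Sliding windows will be scored as min(m/p, p/m) × (m + p)/(2u), where m, p and u are the PMP70, ATG9A and union pixel counts. Windows missing either signal will be counted and excluded, and the remainder averaged to one value per mouse. Window width will be fixed on the pilot controls, and thresholds varied to assess sensitivity.

Because the index rests on limited cell culture evidence, we will also compare vesicle-to-peroxisome distances with random placements in the same cytoplasmic region. An increase will not establish contact. A negative conclusion will require unchanged proximity and a verified fasting response.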